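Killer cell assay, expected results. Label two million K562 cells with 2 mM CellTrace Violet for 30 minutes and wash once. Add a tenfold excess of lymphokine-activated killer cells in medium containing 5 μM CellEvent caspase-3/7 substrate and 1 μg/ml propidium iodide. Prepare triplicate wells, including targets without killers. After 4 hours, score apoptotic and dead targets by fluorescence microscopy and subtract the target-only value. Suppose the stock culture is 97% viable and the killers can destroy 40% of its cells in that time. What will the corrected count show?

CellTrace Violet enters cells and bonds covalently to protein amines. Cells tolerate this at the usual 1–5 μM, but 2 mM is at least 400 times higher. Made from the standard 5 mM stock, it would also expose them to 40% DMSO for 30 minutes. Such heavy protein modification and solvent exposure should kill or badly injure most targets before they meet a killer cell, and washing cannot reverse that. The caspase substrate and propidium iodide are at ordinary, well-tolerated concentrations.

Most targets will therefore score as dead or apoptotic even without killers, despite the healthy stock culture. Subtraction cannot recover the true value, because few living targets remain to be killed. If background death were 90%, for example, killing 40% of the survivors would add only four percentage points.

Expect a corrected count far below 40%, possibly near zero. The concentration is probably a unit error, so label at 2 μM and confirm that target-only death stays below roughly 10%. The corrected count should then approach 40%.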